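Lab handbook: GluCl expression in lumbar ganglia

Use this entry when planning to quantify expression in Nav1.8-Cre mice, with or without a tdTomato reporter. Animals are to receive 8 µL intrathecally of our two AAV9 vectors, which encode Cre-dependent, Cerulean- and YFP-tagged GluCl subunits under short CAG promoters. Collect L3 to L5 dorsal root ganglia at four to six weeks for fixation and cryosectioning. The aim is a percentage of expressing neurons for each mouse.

1. **Reserve adjacent sections RNase-free before staining anything.** These vectors give weak anti-GFP staining in fixed ganglia, so an antibody alone may leave you without a dependable count. Faintness does not mean that the channels have failed.

2. **Run a small antibody pilot.** Stain injected Cre-positive and uninjected sections, use identical imaging settings, and graph intensity per neuron. The uninjected tissue shows what a negative cell looks like.

3. **Choose the readout from that graph.** This is the key decision. Accept antibodies if positives form their own group, the remaining cells match uninjected tissue, and moving the threshold hardly alters the count. Very faint cells may still be missed. If the pilot passes, skip to step 7. A failed pilot does not identify the cause, as low protein levels and masking by fixation or autofluorescence both remain possible.

4. **Otherwise, begin RNAscope on the reserved slides.** It gives countable signal with these vectors, although it has not been shown to be the more accurate method. Apply hydrogen peroxide to block endogenous peroxidase, then protease to let the probe in.

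5. **Hybridise for 2 hours at 40°C with the eGFP probe, Cat. No. 400281.** It recognises both of our tags. Amplify and develop with Fast Red or TSA Vivid 520.

6. **Set the cutoff using a negative-control probe on matching sections.** Positive neurons must exceed that background's mean plus two standard deviations. This keeps the call independent of the scorer's eye.

7. **Score injected Cre-negative mice by the same method.** Cre dependence is imperfect. With RNAscope, expect signal in fewer than one in ten of their neurons. In Cre-positive reporter mice, up to roughly one in five tag-positive neurons will lack the reporter.

8. **State what you counted.** The probe detects either subunit, whereas working channels require both. Report RNAscope results as the percentage of neurons positive for tag mRNA, with the leak figure beside it.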